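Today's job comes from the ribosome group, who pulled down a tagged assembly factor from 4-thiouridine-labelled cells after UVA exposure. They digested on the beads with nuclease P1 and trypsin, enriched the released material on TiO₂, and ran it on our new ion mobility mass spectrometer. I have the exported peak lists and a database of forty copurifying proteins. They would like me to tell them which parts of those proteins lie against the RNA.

These ions come from peptides that were photochemically joined to RNA, trimmed down to a stub, and captured through its phosphate. P1 cuts to 5′-monophosphates, which tempts me to search only +306.0253 Da and its dinucleotide extensions. But the stub seen most often can be a lone nucleotide with a second phosphate, perhaps left by a decomposing neighbour. Neither the pulldown nor the mobility separation gives me grounds to exclude it, and none of those obvious masses would match it.

So +385.9916 Da, meaning 4-thio-UMP − H₂S + HPO₃, goes in beside the monophosphate and survives any pruning. I will use cleavable adducts, any residue, three missed cleavages and a 1% false discovery rate.

Could I just be seeing phosphorylated assembly factors? The mass would be identical. However, this adduct keeps its lead when proteins are dephosphorylated, which implicates the nucleotide. I will request a lambda phosphatase aliquot, check that it loses ordinary phosphopeptides while retaining these matches, and read the fragments covering each serine, threonine and tyrosine.

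Support beyond one yeast setup is lacking, so I need to see how the adducts rank on our instrument.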